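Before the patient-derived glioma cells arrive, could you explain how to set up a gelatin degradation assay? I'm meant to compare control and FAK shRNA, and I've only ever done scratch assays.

You plate cells on a thin fluorescent gelatin film and measure the dark holes they digest. Practise now with MDA-MB-231 cells, which also make a good positive control.

Treat acid-washed coverslips with 50 µg/mL poly-L-lysine for 20 minutes, then 0.5% glutaraldehyde for 15, washing with PBS after each. Invert them for 10 minutes onto warm 0.2% gelatin containing one part fluorescent to eight parts unlabelled, keeping them dark from here on. Quench with fresh 5 mg/mL sodium borohydride for 3 minutes, sterilise in 70% ethanol, wash well and equilibrate in medium.

Seed about 30,000 cells per well of a 24-well plate, and pilot 6, 24 and 48 hours with both control and knockdown cells, since patient lines vary widely. Dissociate spheres with Accutase and keep their usual serum-free medium, adding laminin to the coating if attachment is poor. Fix in 4% paraformaldehyde and stain with phalloidin, DAPI and anti-cortactin. If your shRNA vector expresses GFP, buy red gelatin.

Compare a non-targeting control with two FAK hairpins, confirm knockdown by blot, and include 25 µM GM6001 as a negative control for each. Image at least ten random fields per condition in three independent experiments, and measure dark area per cell in Fiji. Record cell area too, because FAK loss alters spreading. It can also increase invadopodia while reducing migration, so more degradation need not mean a failed experiment.

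Check raw images before thresholding, though. Glioma cells with altered adhesion can tear gelatin that withstands controls, which falsely adds degradation. FAK knockdown may or may not do this, so look for sharp gaps with bright, bunched edges that persist in GM6001. Exclude and report these separately, and shorten all incubations if they are common.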